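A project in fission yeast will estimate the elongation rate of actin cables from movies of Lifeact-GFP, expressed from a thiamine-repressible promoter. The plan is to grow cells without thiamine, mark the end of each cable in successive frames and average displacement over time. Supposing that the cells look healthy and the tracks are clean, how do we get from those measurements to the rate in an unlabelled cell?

Begin with what a track records. If a cable lengthens by ΔL in time Δt, its rate is v = ΔL/Δt. Every visible cable is in a cell containing probe at some level c, so we measure v(c), whereas we want v(0).

Write v(c) = v(0) × f(c), where f is the probe's effect and f(0) = 1. Averaging more tracks estimates this product more precisely, but cannot separate its factors. The obvious analysis simply assumes that f(c) = 1.

That assumption can fail badly. In Aspergillus nidulans with ectopic, alcA-driven Lifeact, derepression on glycerol can bring f to about one-sixth while colony size stays normal. Excess Lifeact stabilizes the cables there. The mechanism is unresolved, so we have no formula for f and no correction factor to apply. In this yeast strain, the same bias is a risk that needs checking.

Now take two doses. Their ratio is v(low)/v(high) = f(low)/f(high), because the unknown v(0) cancels. A ratio clearly above one shows that the higher dose slows cables. By contrast, two markers on the same cable share the same f and can agree however wrong the rate is.

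The procedure follows from this.

1. Prepare clearly different expression levels, including the lowest trackable one. In Aspergillus, 2% threonine plus 0.01% glucose lowers expression and largely restores dynamics, but that recipe relies on alcA regulation. Here, try weaker promoter variants.
2. Confirm the brightness differences at identical imaging settings.
3. Film at one temperature, initially every 100–200 ms for 30–60 s, and measure rates and lengths only for cables in focus.
4. Calculate the ratios and, where possible, compare with another cable marker in a separate strain, since two excessive doses might also agree.

If rates still rise as the signal disappears, change the marker. If they agree at the lowest doses and fit any available reference, report the lowest-dose rate as your estimate.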